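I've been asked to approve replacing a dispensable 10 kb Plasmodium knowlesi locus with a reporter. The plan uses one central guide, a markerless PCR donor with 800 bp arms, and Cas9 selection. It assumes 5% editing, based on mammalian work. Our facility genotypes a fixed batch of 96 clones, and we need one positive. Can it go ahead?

The rate is borrowed from other cells, and borrowed rates err toward their source. This one is very likely too low, since P. knowlesi tolerates distant arms, probably through lacking canonical end joining. But to hurt us, the error must change a decision. The batch cannot shrink, and even 5% gives a 99% chance of a positive. A higher rate leaves my answer the same.

Editing in this parasite falls gradually with distance, and at 5 kb, 800 bp arms give roughly half edited where 400 bp arms give about a seventh. We already have the longer arms and need no second guide. I'll approve the plan as written.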